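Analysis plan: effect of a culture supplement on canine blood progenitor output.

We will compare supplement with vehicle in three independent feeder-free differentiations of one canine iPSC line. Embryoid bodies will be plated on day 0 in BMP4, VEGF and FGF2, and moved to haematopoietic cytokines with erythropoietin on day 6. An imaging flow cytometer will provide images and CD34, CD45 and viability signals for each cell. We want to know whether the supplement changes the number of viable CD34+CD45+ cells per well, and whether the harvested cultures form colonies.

The primary endpoint will be measured on day 7. Under this protocol, CD34+CD45+ cells appear mainly on days 6–7 and are undetectable by day 9. Round cells accumulate until day 18 but become almost entirely erythroid. Waiting for a dense sample to image could therefore leave both arms at background and conceal a real difference.

1. On day 6, both arms will receive canine SCF, human TPO and human FLT3L at 50 ng/mL each, canine IL-3 and IL-6 at 5 ng/mL each, and canine erythropoietin at 3 U/mL. Floating cells will be retained.
2. On day 7, we will pool floating cells with the dissociated adherent layer. This is a starting choice, as the best fraction is unsettled. Low event counts will be addressed by plating more wells.
3. Samples will be stained with canine-reactive CD34 and CD45 antibodies and a viability dye, alongside isotype controls.
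4. We will multiply each well's viable cell total by its double-positive fraction, then compare supplement with vehicle within each differentiation.
5. Unsorted cells will be plated in cytokine-containing methylcellulose with 50 ng/mL canine GM-CSF. We expect mostly small erythroid colonies, with a few macrophage and mixed ones. Day 7 yields colony-forming cells, although it has not been shown to yield more than later days.

The timing is known for one protocol, apparently in one efficient line, so a pilot will check it in both arms. Replicate wells will be counted as above on each of days 5–9 and on any later day the laboratory customarily uses. Counts that never exceed background will prompt a review of staining and CD34 induction. The pilot will locate the peak without identifying its cause.

We will fix the endpoint before the main comparison, using day 7 unless the pilot favours another day by more than replicate scatter.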